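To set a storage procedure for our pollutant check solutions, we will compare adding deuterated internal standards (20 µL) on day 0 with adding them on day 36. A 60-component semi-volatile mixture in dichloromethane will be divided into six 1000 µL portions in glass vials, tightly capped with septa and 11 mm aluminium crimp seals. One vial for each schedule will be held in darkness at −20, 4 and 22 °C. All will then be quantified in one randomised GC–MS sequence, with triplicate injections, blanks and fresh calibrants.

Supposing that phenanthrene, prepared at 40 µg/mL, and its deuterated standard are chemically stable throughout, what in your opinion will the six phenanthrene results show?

Let's start with what storage in a septum vial usually assumes, which is a solvent that stays put. Dichloromethane boils near 40 °C, so over 36 days we could lose some even through a good crimp, especially at 22 °C. Would that make the late-spiked vials read high?

We can follow the masses. Each vial starts with 40 µg of phenanthrene and receives the same amount of deuterated standard, and we quantify their ratio. Even if a fifth of the solvent escapes, we still have 40 µg against that same spike, whichever day it goes in. Evaporation would bias us if we withdrew a fixed volume after storage and spiked that, but here we spike the whole portion.

What the method really needs is for the analyte to stay in solution, since only the day 0 standard could correct for its loss. Phenanthrene boils near 340 °C and is very soluble in dichloromethane, so losses to the headspace, glass or septum should be smaller than the injection scatter.

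We should therefore get about 40 µg/mL for all six, referred to the original 1000 µL, within roughly a few percent and with no systematic effect of temperature or spiking day. Warmer vials may give larger raw areas for both compounds, but their ratios will hold.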